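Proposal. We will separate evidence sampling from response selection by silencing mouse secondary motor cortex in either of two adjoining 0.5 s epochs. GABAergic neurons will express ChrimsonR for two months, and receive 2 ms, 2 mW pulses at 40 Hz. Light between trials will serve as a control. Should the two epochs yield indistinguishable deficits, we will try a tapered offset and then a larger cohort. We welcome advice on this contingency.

Review. The comparison assumes that two treatments which are separate on the clock are also separate in the brain. Suppression of a circuit can, however, persist much longer than the decay of the currents that start it. An early treatment then covers part of the late period too, and the two conditions converge.

Here, light during sampling could also inhibit selection. Similar deficits might persuade the authors that the cortex serves both functions when it serves only the second. More mice would reproduce the overlap, and tapering is aimed at rebound, with no assurance of shortening inhibition. Even a clean intertrial control cannot exclude spillover between adjoining epochs.

The first thing to try is a slower train, preferably before any behavior is collected. ChrimsonR-driven GABAergic neurons can silence this cortex at about 10 Hz with the proposed width and power, while higher rates can leave it inhibited after the light ends. The basis is unknown and the data are few, so I ask for awake optrode recordings at two months, covering 5, 10, 20 and 40 Hz with about 20 repeats each. These should show whether inhibition lingers. The authors should then use the lowest rate that suppresses firing almost completely and allows recovery early in the selection epoch.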